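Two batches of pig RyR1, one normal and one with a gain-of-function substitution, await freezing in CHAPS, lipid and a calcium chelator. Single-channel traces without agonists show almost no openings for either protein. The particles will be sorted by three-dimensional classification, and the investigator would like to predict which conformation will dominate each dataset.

Particles sample the prepared solution. In a two-state model, their open fraction is 1/[1 + exp(G − M − D)], where G is the opening cost, M the mutation's contribution and D the preparation's, in thermal energy units. Resting bilayers lack D, so both channels can stay shut. If D < G < M + D, only the mutant freezes mostly open. To expose M, record both with 2 mM ATP at 40 nM free calcium. Much greater mutant activity warns of an open majority. Detergent's role remains inferred, so check the ranking against identically prepared wild type.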